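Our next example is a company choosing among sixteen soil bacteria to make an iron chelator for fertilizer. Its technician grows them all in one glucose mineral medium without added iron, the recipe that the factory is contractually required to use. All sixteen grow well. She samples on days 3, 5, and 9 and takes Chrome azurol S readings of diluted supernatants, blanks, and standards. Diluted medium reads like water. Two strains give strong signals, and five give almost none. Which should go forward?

When would we distrust a ranking made on one carbon source? We would distrust it if we wanted to know what each strain can produce and were free to choose its food. A strain that looks negative on glucose may do very well on succinate, and the reverse also happens. For that question, we would run both in parallel, ideally with a third substrate, before rejecting anything.

Here, however, the factory's recipe is fixed, and she screened in that recipe. A strain that excels only on succinate is of no use to this company. Her one medium is the right test, and she needs no comparison of substrates or phosphate levels.

So we proceed as usual. Take the stable absorbances at 630 nm and calculate (blank − sample)/blank. Convert values within the linear range using the desferrioxamine B curve, then multiply by the dilution factor. Order the strains by their highest titer and note the day it occurred. The two leaders go forward, tied if their values are close, because the assay is only semiquantitative.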